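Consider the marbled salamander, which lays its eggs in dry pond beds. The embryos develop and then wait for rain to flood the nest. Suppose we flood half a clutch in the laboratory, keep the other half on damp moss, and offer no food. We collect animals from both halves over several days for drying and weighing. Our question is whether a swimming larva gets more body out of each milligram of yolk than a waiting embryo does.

Before anything goes into the oven, ask what those swimmers could have swallowed. We added no food, but clear water still carries microbes and debris. Larvae can fill their guts and pass feces within two days, while their siblings ashore remain packed with yolk. That evidence is descriptive and comes from a single frog species, so we have to check our salamanders.

Turn each animal from both groups belly up under the dissecting microscope. Open it if you cannot see through the skin. Give it three separate scores, for yolk, foreign contents and feces. Only samples collected before ingestion begins can support a claim that faster or more efficient yolk use explains the size difference.

Here is why. Efficiency is dry tissue gained divided by dry yolk lost. If swallowed material supplies a fraction f of the gain, you inflate your answer by a factor of 1/(1 − f). A fifth from feeding would put you a quarter too high. Could you just clean out the gut? You should exclude its contents, certainly, but whatever has already become salamander stays on the balance.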